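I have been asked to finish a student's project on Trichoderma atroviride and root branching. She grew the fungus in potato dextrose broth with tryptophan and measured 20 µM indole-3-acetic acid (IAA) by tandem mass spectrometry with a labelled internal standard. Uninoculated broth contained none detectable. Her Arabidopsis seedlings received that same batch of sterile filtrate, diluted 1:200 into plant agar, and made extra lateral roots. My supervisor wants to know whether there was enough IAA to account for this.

Does her measurement describe what the roots received? I would doubt it if the fungus had been growing on the plant agar, because a strain that makes IAA in rich broth can make none detectable in dilute plant medium, even with tryptophan. I would then need cultures in both media.

Here, though, the seedlings got sterile filtrate from the very batch she measured. No fungus had to produce anything on the plates. Mass spectrometry has also dealt with identity, so I can use her number directly.

The starting dose is 20 µM divided by 200, or 100 nM, which is a plausible concentration for altering Arabidopsis roots. I will run the ordinary matched-dose comparison with three treatments: her filtrate, uninoculated tryptophan broth at the same dilution, and that diluted broth plus 100 nM pure IAA. I will keep solvent and pH equal, then score lateral roots and primary root length on replicate plates.

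If pure IAA reproduces the response, there was enough to account for it. If it falls short, something else in the filtrate probably contributes.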